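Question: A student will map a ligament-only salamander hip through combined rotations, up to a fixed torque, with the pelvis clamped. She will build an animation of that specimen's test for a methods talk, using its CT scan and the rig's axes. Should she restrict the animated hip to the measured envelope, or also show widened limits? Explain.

Model answer: Misaligned coordinates are the obvious worry, but the animation uses the rig's axes.

Restricting motion to a cadaver envelope resembles a risky practice, taking sampled extremes as universal limits. That goes wrong when the limits are carried to other individuals or loading conditions. Walking salamanders, for instance, can exceed cadaver hip extension by about 20°, on limited evidence and for uncertain reasons, so such an excess cannot alone exclude a gait.

Here nothing is carried over. The animation depicts the same hip in the same test, and makes no claim about a living animal. The recorded poses are exactly what it should show. She should use the measured envelope as it stands, with no widening.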